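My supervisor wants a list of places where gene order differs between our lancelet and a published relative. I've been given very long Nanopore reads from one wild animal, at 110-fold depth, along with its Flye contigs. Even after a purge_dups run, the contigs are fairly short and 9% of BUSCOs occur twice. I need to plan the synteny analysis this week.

Uncollapsed alleles could mimic duplications and chop up synteny blocks, and re-purging won't reconnect anything. I'll therefore place reads on the whole draft with LAST and last-split, discard those belonging to flagged haplotigs, and restart Flye with the remainder. I'll iterate, retuning depth cutoffs, until purge_dups comes up empty. For synteny, I'll polish the round that best trades contiguity against duplicated BUSCOs without sacrificing completeness, even if it's an intermediate one. Evidence for this is slim, so I'll verify the improvement against today's purged contigs.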